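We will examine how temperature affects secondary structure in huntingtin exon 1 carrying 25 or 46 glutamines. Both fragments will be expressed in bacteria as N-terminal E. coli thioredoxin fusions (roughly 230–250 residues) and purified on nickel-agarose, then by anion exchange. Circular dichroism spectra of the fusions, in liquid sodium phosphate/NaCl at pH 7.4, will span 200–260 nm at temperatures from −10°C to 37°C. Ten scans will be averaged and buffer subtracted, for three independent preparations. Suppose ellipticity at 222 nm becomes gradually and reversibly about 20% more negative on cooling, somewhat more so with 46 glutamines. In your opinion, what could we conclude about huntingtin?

The main thing to weigh is how much of the change could come from the carrier, since thioredoxin makes up nearly half of each fusion. Taking a rough mean residue ellipticity of −8,000 deg cm² dmol⁻¹ over 240 residues, a 20% increase equals about ten residues becoming fully helical, or more becoming partly so. Thioredoxin melts at around 85°C, so it has essentially no folding left to do below 37°C. Its baseline might strengthen by roughly 5–10% on cooling, but if it supplies half the signal, it would need about 40% to explain your result. Solvent contraction adds under 1%. The tags and linker could contribute a few helical residues, but they are identical in both constructs and would not readily explain a larger response with 46 glutamines.

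Aggregation is the other candidate, particularly for the longer tract. However, thioredoxin keeps these fragments soluble, and fibril growth generally takes hours to days and does not reverse on rewarming. A gradual, reversible change fits a helix–coil equilibrium, which settles in microseconds, far faster than your scans. Reversible oligomers remain possible, although nothing here points to them. A merely disordered chain usually becomes less negative at 222 nm on cooling as polyproline II structure grows, which is opposite to your observation.

I would conclude that exon 1, within these fusions, most likely gains α-helical structure on cooling, and that the expanded fragment gains somewhat more. Check that the difference spectrum has helical features near 208 and 222 nm, and run thioredoxin with the same linker to measure its share before quoting a magnitude. Compare changes per molecule, since 21 extra glutamines could add helix without each being more helix-prone. The spectra would not locate that helix or establish its behaviour in full-length huntingtin or its role in toxicity.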